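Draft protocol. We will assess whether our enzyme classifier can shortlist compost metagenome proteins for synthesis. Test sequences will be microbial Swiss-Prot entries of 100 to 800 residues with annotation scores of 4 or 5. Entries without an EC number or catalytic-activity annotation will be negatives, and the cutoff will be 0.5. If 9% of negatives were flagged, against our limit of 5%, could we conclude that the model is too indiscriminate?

Comments. One class is defined by what the records don't say. Such a class collects both the things that lack a property and the things whose property was written down elsewhere, so a detector is penalized whenever it finds the second kind.

Here those would be enzymes with two empty fields. They tend to raise the apparent false-positive rate, and you might reject a model that meets your limit.

Missing EC and catalytic-activity annotations don't establish that a protein is a nonenzyme, even at a score of 5, which measures only the amount of annotation. Roughly 5 to 15% of such microbial entries show other evidence of catalysis, judging by records and not assays. Before interpreting the 9%:

1. Collect current names, families, EC and reaction annotations, catalytic Gene Ontology terms and cautions for every negative.
2. With predictions hidden, screen for inhibitors, pseudoenzymes and noncatalytic subunits, then grade each entry as enzyme, likely enzyme, uncertain or supported nonenzyme.
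3. Compare size, mean probability and fraction flagged across grades. Enrichment in the enzyme grades suggests that label errors contribute.
4. Beside the overall rate, report the rate among supported nonenzymes, with and without the uncertain group, and compare both with your limit.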